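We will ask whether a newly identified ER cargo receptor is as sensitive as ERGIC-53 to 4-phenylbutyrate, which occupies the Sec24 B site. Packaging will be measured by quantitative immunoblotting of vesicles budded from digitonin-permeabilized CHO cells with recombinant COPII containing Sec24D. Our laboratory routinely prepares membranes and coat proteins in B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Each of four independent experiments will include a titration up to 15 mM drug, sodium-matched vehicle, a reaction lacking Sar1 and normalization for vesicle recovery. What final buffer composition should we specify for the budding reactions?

You want to infer competition at the Sec24 B site from the amount of each receptor in vesicles. The reaction lacking Sar1 accounts for COPII-independent release, vehicle covers the added sodium, and recovery normalization handles a general drop in budding. Sec24D is a reasonable choice for ERGIC-53, whose C-terminal motif can use that paralog. Those controls leave open whether the site is free of other competitors before you add drug.

Phenylbutyrate mimics a hydrophobic C-terminal export signal, with its carboxylate engaging basic residues in the pocket. B88 contains 160 mM acetate, counting the magnesium salt, which is a small carboxylate at more than ten times your highest drug concentration. Acetate lacks the phenyl group and should bind far more weakly, but at that concentration even feeble binding could occupy a meaningful fraction of sites. It could reduce baseline packaging of cargo that depends on this site and blunt the further effect of drug. Every tube, including vehicle, would share that background.

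Would using ERGIC-53 as the comparator cancel it? It might if both receptors bind in the same way, but that is what you don't yet know. A weak B site ligand could already be largely displaced, leaving residual packaging through other contacts that looks drug resistant. Successful budding in B88 doesn't exclude this. I regard acetate competition as plausible rather than established, but it is cheap to avoid. Glutamate would bring carboxylates back, so I would use chloride.

Specify 20 mM HEPES-KOH at pH 7.2, 250 mM sorbitol, 150 mM KCl and 5 mM MgCl2, with your usual nucleotides and ATP regeneration system. Wash the membranes and exchange the coat proteins into this buffer so that they don't carry acetate in. Because chloride can alter budding efficiency, confirm once, alongside B88, that it supports Sar1-dependent ERGIC-53 packaging before starting the four titrations.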